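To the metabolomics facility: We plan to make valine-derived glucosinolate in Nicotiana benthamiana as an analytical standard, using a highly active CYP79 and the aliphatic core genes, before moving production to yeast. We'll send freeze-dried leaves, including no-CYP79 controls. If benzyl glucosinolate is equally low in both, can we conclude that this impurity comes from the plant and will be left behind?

Thanks for asking. You would be assigning an impurity's origin from its amount in a separate sample. That works only if the original source keeps running when a new one is introduced, which metabolism doesn't guarantee.

On the limited evidence available, a strong CYP79 can extinguish the leaf's benzyl background, possibly by competition. Your impurity could thus come wholly from your enzyme, and follow it into yeast.

Equal amounts would therefore settle nothing. Please also send leaves expressing CYP79D2, which doesn't use phenylalanine, with the same core genes and strain doses. We'll report all three groups unsubtracted, with detection limits. If the impurity vanishes with CYP79D2 but persists with your comparably active enzyme, suspect your enzyme and assay its microsomes for oxime formation from phenylalanine alone. Product profiles also shift with the core pathway, so test the set you'll use in production.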